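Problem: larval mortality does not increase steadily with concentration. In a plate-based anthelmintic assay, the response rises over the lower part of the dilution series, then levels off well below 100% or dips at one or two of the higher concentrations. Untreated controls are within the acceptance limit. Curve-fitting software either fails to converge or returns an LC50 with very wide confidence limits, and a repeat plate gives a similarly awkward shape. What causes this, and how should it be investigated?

The likeliest cause is compound precipitating at the higher concentrations, so the dissolved dose stops rising or even falls. Inspect those wells under a microscope, alongside larva-free wells, just after dosing and at reading time. Crystals or haze support this, and measuring the concentration in centrifuged supernatant confirms it.

- If solubility is limiting, make the dilution series in DMSO and add each step directly to medium with rapid mixing. Keep final DMSO constant, usually at 0.5 to 1%, with a matching control.
- If the wells are clear, check the scoring, since paralysed or coiled larvae are easily misclassified. Score blind after a stimulus, and check recovery after washing.
- A steady plateau can reflect slow action or a tolerant subpopulation. Read again 24 to 48 hours later, check species, stage and sheath status, and include a susceptible isolate and a reference drug.
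- A dip that follows well position suggests evaporation or dispensing error. Randomise the layout and fill the outer wells with water.

Repeat with fresh stock and eight to ten twofold dilutions in triplicate, concentrated on the rising portion. Exclude concentrations only where insolubility is demonstrated. If the plateau persists, fit a free upper limit and report maximum mortality with a relative EC50. If mortality never reaches 50%, report the LC50 as above the highest soluble concentration tested.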